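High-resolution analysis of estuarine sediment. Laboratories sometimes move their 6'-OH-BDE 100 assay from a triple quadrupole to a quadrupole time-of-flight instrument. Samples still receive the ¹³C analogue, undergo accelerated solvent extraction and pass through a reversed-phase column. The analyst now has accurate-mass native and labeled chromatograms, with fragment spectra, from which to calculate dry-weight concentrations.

Better mass resolution cannot undo a chemical change. Both isotopic forms partly become an unidentified, slightly earlier-eluting OH-pentaBDE, more so after this extraction, and parent-only integration can miss low concentrations. Use each injection's labeled chromatogram to place both peaks, and accept only coeluting, fragment-confirmed native signals. For calibrants and samples alike, divide the combined native parent and product areas by the combined labeled areas, then apply the calibration. Flag results based on product alone. Because equal response is untested and sediment values may remain low, verify and report matrix spike recovery.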